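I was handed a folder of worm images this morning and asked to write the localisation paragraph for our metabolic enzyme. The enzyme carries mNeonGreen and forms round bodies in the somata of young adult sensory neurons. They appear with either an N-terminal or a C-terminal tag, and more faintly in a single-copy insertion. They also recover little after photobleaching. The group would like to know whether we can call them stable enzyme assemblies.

A quick yes could credit the enzyme with something its label does alone. All our constructs contain mNeonGreen, which is monomeric in vitro yet can form largely immobile foci in C. elegans neuronal cell bodies. Those foci weaken but persist at single copy and need no partner, so neither the dose change nor the terminus change clears us. Poor recovery fits both aggregates and real stable structures.

I need a strain expressing just mNeonGreen, matched for promoter, level, neurons and age. I will compare spot size and frequency without saturating the detector. I also need the enzyme fused to monomeric EYFP, which stays diffuse by itself, at expression comparable to our single-copy line. I will verify A206K and avoid mCherry, since that aggregates too.

If the bodies survive the swap near native expression, are missing from the matching tag-only strain and show up with an enzyme antibody, I will believe them. The evidence on this tag is too narrow to dismiss them outright. Today's paragraph will call them possible tag aggregates.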